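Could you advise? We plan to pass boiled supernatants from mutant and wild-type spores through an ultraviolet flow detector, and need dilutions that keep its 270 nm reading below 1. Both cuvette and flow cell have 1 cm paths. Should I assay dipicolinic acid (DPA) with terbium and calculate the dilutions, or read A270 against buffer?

Reading a crude extract at one wavelength lumps several substances together, which misleads if you credit the total to one of them. Insect cuticle, for example, glows blue and gets counted as the elastic protein resilin. Likewise, spores with negligible DPA can give high A270 even unboiled, and be mistaken for normal.

Your mutants may well carry such background, but you are drawing no conclusion about DPA. The detector responds to every absorber, so the total is exactly what you need.

Use the second way. Read each supernatant against buffer, dilute any high ones to an A270 of about 0.5, and run them.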